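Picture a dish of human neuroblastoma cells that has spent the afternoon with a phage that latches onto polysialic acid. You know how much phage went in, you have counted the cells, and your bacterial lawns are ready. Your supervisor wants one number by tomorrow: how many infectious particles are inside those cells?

Remember that phage stuck outside makes plaques too. You might reach for acid, but it can hurt the cells and still leave phage clinging, and proteases kill only some. So offer the phage something else to hold. Bathe the cells in warm medium with 1 mg/mL soluble polysialic acid, three fresh changes of five minutes each, and wash thoroughly. Now lyse one sample, leave an identically treated twin intact, and titer both. Lysed minus unlysed is your number, provided the unlysed count is only a small share of the lysed one.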